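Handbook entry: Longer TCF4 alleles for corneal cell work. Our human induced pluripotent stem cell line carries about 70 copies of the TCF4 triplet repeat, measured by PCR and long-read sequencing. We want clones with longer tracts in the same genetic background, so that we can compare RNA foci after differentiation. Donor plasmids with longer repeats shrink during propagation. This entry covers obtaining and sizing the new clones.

1. Pilot wild-type Cas9 beside D10A nickase and untreated subclones. Nicking spares the flanks and expands C9orf72, but in mouse stem cells TCF4 appears to need a double-strand break. Evidence is thin and results differ between labs, so check this in our human cells.
2. Choose one guide cutting unique sequence about 15 bp from the tract. Try each side separately, because position can affect yield.
3. Precomplex 120 pmol of protein with 230 pmol of guide and electroporate two million cells. These mouse-cell amounts are a starting point. Omit donor and selection, because repair lengthens the existing tract.
4. Size colonies by PCR beside parental DNA. Never score a missing band as an expansion, because a primer site may be deleted.
5. Scale up using the pilot's expansion frequency, p. A 95% chance of one expansion requires ln(0.05)/ln(1−p) colonies, or about 100 at 3%.
6. Confirm length, purity and mosaicism with long reads, and sequence both flanks. Small indels are common, so keep cut but unexpanded siblings as controls.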